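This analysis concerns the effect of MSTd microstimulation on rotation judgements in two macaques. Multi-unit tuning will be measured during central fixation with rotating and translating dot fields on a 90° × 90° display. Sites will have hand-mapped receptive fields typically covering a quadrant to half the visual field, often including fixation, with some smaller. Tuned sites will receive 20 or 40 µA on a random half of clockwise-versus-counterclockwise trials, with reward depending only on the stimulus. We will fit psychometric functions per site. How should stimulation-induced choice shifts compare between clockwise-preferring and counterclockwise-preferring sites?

I'll trace the signal from the dots to the fitted shift. The display drives a cluster of MSTd neurons, and the multi-unit response labels it clockwise or counterclockwise. My first concern is that a receptive field lying to one side of fixation sees rotation partly as local translation, so the label could reflect an ordinary direction preference. To remove the predicted effect, that would have to describe most sites, and the animal would also have to ignore their activity. These fields are mostly large and often include fixation, and MSTd has real rotation selectivity. Even a translation-driven site can provide valid evidence about rotation around a fixed centre. The translation tuning will help identify such sites, but I don't expect them to reverse the result.

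Next, the current recruits neurons and passing fibres beyond those recorded, so some added activity could enter pools with other preferences. Similar preferences cluster in MSTd, however, and 20 to 40 µA is modest. Spread should weaken or occasionally reverse individual effects, and perhaps flatten some curves at 40 µA, but it would have to favour oppositely tuned neurons consistently to reverse the average.

Finally, that activity becomes a choice. The monkey might notice stimulation and favour one response, but stimulation is random and predicts nothing about the rewarded answer. A general response bias would also move both classes of site the same way, leaving the difference between them intact.

I therefore expect shifts of opposite sign, each towards the site's preferred rotation. If the proportion of clockwise choices is plotted against increasingly clockwise motion, stimulating clockwise-preferring sites should move the curve left, and stimulating counterclockwise-preferring sites should move it right. Once aligned to preference, the average magnitudes should be broadly similar, with some null or reversed sites and probably larger effects where tuning is strong and locally consistent.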